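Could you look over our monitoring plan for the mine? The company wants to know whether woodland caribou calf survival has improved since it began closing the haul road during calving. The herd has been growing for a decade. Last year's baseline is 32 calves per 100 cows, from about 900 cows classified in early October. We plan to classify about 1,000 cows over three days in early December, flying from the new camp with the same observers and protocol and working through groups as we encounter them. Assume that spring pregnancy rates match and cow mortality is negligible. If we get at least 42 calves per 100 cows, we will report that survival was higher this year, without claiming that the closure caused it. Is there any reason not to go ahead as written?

Suppose we come back with 42 calves per 100 cows. More pregnancies or fewer surviving cows could raise the ratio, but our assumptions exclude both. Keeping the observers and protocol limits classification differences, and a decade of growth gives us little reason to expect a sudden jump.

Could it be chance? Treating cows as independent, we get a standard error for the difference of √(0.32 × 0.68/900 + 0.42 × 0.58/1,000), or about 0.022, against a rise of 0.42 − 0.32 = 0.10. Grouping widens that uncertainty, but luck alone seems unlikely.

The later date at first looks safely conservative, since calves have two more months in which to die. That could hide a real improvement from us, though it could not create one.

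But the date also changes which animals we meet. Early October is the rut, when the herd is comparatively well mixed. By December, caribou have generally split into winter groups, and cows with calves may use different ground from cows without them. Working through groups as we find them from a new camp, we could sample mostly calf-rich country and reach 42 with no change in survival. We don't know that this herd sorts itself that way, but nothing in our plan excludes it, and classifying 1,000 cows won't help if they are unrepresentative.

Spreading December flights across the whole range would reduce that risk, yet we would still be comparing survival to different ages.

So we shouldn't go ahead as written. We should move the survey to early October and cover the same area as last year, wherever we camp. We can't predict whether the ratio will reach 42, but if it does under those conditions, we can be fairly confident in reporting higher survival to autumn, leaving the cause open as planned.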